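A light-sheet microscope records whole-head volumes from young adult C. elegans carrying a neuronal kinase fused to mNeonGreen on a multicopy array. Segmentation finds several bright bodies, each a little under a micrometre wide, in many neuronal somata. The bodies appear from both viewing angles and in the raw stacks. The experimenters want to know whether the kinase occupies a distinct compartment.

Any microscope reports where the fluorophore is. A fusion can be concentrated by its partner protein or by its tag, so a bright body has two possible causes.

The second cause is real here. Although monomeric in vitro, mNeonGreen alone can form largely immobile foci in worm neuronal somata. These are prominent when overexpressed and weaker at single copy. Lowering expression or switching termini retains the tag, so neither separates the causes.

Each component must therefore be removed in turn. First remove the kinase: express mNeonGreen alone, matching promoter, expression level, neurons and age, and compare focus size and frequency in unsaturated stacks. Then remove mNeonGreen: substitute mEYFP, which carries A206K and stays diffuse, at similar, ideally endogenous, expression. Ordinary EYFP and mCherry can aggregate, so they cannot serve.

It follows that a kinase compartment should survive the swap, be absent from the tag-only animals, and agree with a marker or antibody. Until then, report possible tag aggregates. Evidence for this behaviour is limited to unfused tags in young adult head neurons, so your controls must decide.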